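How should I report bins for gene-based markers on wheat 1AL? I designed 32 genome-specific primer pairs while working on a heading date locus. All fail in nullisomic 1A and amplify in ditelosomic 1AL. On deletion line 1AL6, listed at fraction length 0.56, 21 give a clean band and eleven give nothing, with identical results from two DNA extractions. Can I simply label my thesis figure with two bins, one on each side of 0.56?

The usual rule would put your 21 positives on the centromere side of the break, but it assumes that everything beyond the break is gone from the plant. That is unsafe for 1AL6, which retains some markers that are missing from 1AL3, a line breaking farther out at 0.61. Cytology measures one chromosome, while PCR samples the whole genome. Your repeat extractions and arm controls would look the same either way.

1. Score all 32 markers on 1AL1 (0.17) and 1AL3 (0.61), keeping 1AL6 as supplementary. Include Chinese Spring and several known distal markers spread along the arm, since a single one can miss retained material.

2. Arrange the results by breakpoint, in the order 1AL1, 1AL6, 1AL3. A marker absent from one line must be absent from every line that keeps less of the arm.

3. Repeat any exceptions. If one line reproducibly violates the order for several markers, stop using its breakpoint as a boundary and check its records for other aberrations.

4. Draw your figure from 1AL1 and 1AL3. Presence in both means centromere to 0.17, presence in 1AL3 alone means 0.17–0.61, and absence from both means 0.61–1.00, even when 1AL6 gives a band.

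5. Compare the bins with linkage positions or syntenic gene order, expecting broad agreement with some exceptions.

If you must submit with only the current data, describe the eleven as distal and the 21 as "1AL, bin unresolved", keeping them as candidates for any distal target. Do not draw the eleven as a contiguous sub-bin, because markers lost from this line can be widely scattered.

The evidence here is thin. Translocation to another chromosome has been proposed, and the line also carries a 2BS deletion, but the mechanism is unconfirmed. Neither the error rate nor the behavior of other seed lots is established, so let step 2 tell you about your own material.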